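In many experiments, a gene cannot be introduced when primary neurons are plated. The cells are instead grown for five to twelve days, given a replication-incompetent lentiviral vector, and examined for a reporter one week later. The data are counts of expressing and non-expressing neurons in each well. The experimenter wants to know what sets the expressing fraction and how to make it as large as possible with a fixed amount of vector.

A neuron is labelled only if a particle reaches its membrane, enters and expresses. Let m be the particles supplied per cell, a the fraction that gain access, and p the chance that an arriving particle succeeds. In a simple Poisson model, the labelled fraction is f = 1 − exp(−map).

Adding vector alone sets m but does nothing for a. Meanwhile, maturing neurons deposit a matrix rich in hyaluronan, with openings that can be narrower than the vector. This appears to lower a, so some negative neurons are simply unreached. Polycations such as Polybrene aid delivery but injure neurons. Cutting the hyaluronan addresses access directly, and the procedure follows from that.

1. The enzyme must be active, so dissolve bovine testicular hyaluronidase in complete medium on the day of use. Weigh out the required units divided by the lot's U/mg.
2. Digestion must spare the cells, so aim for 10–30 U/mL, where extra death is not expected. The upper dose gives more coverage, perhaps another fifth of the neurons. Ten times that dose kills most cells.
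3. Neurons need their conditioned medium, so use a threefold stock. For final volume V and vector volume v, keep 2V/3 − v in the well, add V/3 of warm stock, add the vector, and rock.
4. Digestion and entry can proceed together, so omit preincubation and washing. Wait at least 48 hours before restarting one-third medium exchanges twice weekly.
5. Since f concerns neurons, measure it after seven days as reporter-positive NeuN cells divided by all NeuN cells.
6. Since cell loss can distort f, stain with propidium iodide and Hoechst at three and seven days, comparing 0, 10 and 30 U/mL.

The model ignores hyaluronan's roles in neurites and synapses. Treat every group equally, test the final readout with and without enzyme, and cut back or omit it if they differ. Experiments needing intact perineuronal nets are excluded. Evidence is thin and the benefit wanes with age, so older cultures need their own efficacy and safety checks.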